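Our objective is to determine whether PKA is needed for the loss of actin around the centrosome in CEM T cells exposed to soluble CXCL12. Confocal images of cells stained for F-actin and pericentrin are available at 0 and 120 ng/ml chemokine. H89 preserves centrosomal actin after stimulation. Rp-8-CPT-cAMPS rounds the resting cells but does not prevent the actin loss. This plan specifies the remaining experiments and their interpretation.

**Rationale.** The existing images cannot establish that H89 acts off target. The Rp antagonist competes with cAMP and may fail only when stimulation is strong. Although its receptor couples to Gi, CXCL12 produces a fast, partly calcium-dependent cAMP increase in this line.

**Primary analysis.** Pretreatment will be fixed at 200 µM antagonist for 30 minutes, followed by 0, 30, 40 or 120 ng/ml CXCL12. A reduced dose qualifies only if vehicle controls clearly lose centrosomal actin. Within each independent experiment, loss will be calculated against the same treatment's unstimulated cells and then compared between antagonist and vehicle. High and reduced doses will both be reported.

**Supporting analyses.** Biosensors for cAMP and PKA will be imaged every ten seconds. Cell-permeant Ht31, which disrupts PKA anchoring without competing with cAMP, will be compared with its inactive control at 120 ng/ml CXCL12.

**Decision rule.** We will implicate PKA if activation precedes actin loss, the antagonist works at reduced stimulation, and Ht31 agrees. Direct evidence for competition is lacking, so we will also check for residual PKA activity at full dose. Actin loss despite suppressed PKA will redirect us to H89's other targets.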